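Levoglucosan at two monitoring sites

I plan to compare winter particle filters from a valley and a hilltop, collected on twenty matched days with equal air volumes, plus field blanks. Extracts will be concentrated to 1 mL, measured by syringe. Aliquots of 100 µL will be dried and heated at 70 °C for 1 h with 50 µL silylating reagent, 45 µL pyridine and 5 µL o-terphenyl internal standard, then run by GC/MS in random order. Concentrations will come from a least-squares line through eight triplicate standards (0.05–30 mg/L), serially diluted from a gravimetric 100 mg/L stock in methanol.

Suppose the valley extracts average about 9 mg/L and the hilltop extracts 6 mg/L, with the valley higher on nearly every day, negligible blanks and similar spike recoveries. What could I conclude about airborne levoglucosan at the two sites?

Let's start with what this kind of calibration is built on: clean solutions of known volume, in which the analyte stays put during drying and silylates completely. The method for smoke particles relies on filter extracts behaving the same way. Levoglucosan suits it well, being stable and barely volatile, and winter wood-smoke aerosol is the usual material for the assay.

We should still ask whether the extracts differ from the standards. Residual water or other hydroxyl compounds can consume reagent, and o-terphenyl would not reveal that because it is not derivatised. But each aliquot holds under a microgram of levoglucosan against tens of milligrams of reagent, a huge excess even allowing for other material. To create our difference, the hilltop extracts would have to lose a third of their response relative to the valley ones, and the similar spike recoveries argue directly against that.

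Next we have the volumes. Syringe measurement of 1 mL is good to roughly 1–2%, and serial dilution might accumulate a few percent. An error in the stock scales both sites together and cancels in their ratio. Dilution errors could shift the intercept, which matters near 0.05 mg/L but little at 6–9 mg/L. Errors in extract volume scatter across both sites and shrink on averaging. These belong in our uncertainty budget, but we would need a site-specific bias of about 50% to erase the result.

So we can conclude that airborne levoglucosan was consistently higher in the valley on the sampled winter days, averaging about 1.5 times the hilltop level. With equal air volumes and the same fraction of each filter extracted, the extract ratio is the air ratio. We divide about 9 and 6 µg by the air volume represented, allowing for recovery, to get concentrations. That fits greater biomass-smoke influence in the valley, though it does not separate stronger emissions from poorer dispersion.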